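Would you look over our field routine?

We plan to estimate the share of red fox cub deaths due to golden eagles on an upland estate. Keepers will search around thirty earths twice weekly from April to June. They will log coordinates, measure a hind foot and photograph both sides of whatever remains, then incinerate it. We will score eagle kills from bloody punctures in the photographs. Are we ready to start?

**Reply**

Your test needs the injured part to survive until someone arrives. Where specimens are being eaten in the meantime, positives quietly turn into negatives. A cub could be stripped long before the next search, so I would expect your eagle share to be too low, and incineration would prevent a second examination.

Add a hands-on check first. Eagle-killed Arctic foxes can have feathers in their mouths when no wounds remain, probably from biting in defence. Whether cubs of your species manage that is uncertain, so compare findings with camera images where you can.

Have keepers note whether the jaws are shut, open them before moving the head, and photograph and save any feathers dry. Adults bring birds to the earth, so identification is essential. Then have the upper neck and shoulders skinned for talon wounds with hemorrhage, whether or not the skull is pierced. Severed ribs show only feeding, possibly by an eagle. List cubs with eagle feathers in the mouth and no sign of another killer as probable kills, and never clear eagles because a mouth is empty.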